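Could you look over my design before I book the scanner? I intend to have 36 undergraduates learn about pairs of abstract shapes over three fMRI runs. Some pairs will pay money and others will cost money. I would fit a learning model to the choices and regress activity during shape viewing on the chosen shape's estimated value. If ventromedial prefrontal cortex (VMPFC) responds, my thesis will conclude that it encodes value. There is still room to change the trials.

Add a confidence rating to every trial. In young adults doing rated gain and loss learning, confidence predicts VMPFC activity during viewing better than fitted value, whose average effect is no longer clear once both are modelled. Your regression would credit their shared variation to value.

1. Show the shapes for 1.5–3.5 seconds, hide them for 0.5–3 seconds, then reveal the button mapping.
2. Before feedback, ask how likely it is that the better shape was chosen, from 50% to 100% in 5% steps, with a random cursor start.
3. Z-score value and confidence within participant and run, pooling gain and loss trials, and inspect their collinearity.
4. Attach both to one viewing regressor with serial orthogonalisation off. Fit value alone too, keeping everything else fixed.
5. In one independent VMPFC mask, test the joint coefficients against zero, then compare them with a paired t-test.

If value stays significant, report value beyond rated confidence. If it fails and confidence is stronger, report that ratings explain activity better, which leaves value coding possible. Otherwise, collect more data.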